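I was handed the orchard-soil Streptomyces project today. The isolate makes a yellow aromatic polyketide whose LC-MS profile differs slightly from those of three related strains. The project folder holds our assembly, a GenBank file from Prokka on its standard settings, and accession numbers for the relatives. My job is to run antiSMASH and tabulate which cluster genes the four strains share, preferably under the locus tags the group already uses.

The standard Prokka settings catch my eye. They discard any coding sequence overlapping a predicted RNA, so one shaky tRNA on the other strand could erase a tailoring enzyme, and I would be tempted to blame the chemistry on it. Turning on gene finding in antiSMASH would not help, because it skips annotated records.

So I will start from the bare assembly:

`antismash --taxon bacteria --genefinding-tool prodigal --cb-knownclusters --output-dir orchard orchard.fna`

The relatives' DNA gets the same treatment, since their published annotations could have the same hole, though I will keep their curated names. After pairing genes by protein similarity and order, I can restore our tags by coordinates and strand, marking calls made by only one method.

Every blank needs tblastn and a look between the expected neighbours. If a tRNA sits alone in a gene-sized space, I will rerun Prokka with `--cdsrnaolap` and see whether a gene returns. I do not know how common this is, and a recovered frame would still leave enzyme activity untested.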